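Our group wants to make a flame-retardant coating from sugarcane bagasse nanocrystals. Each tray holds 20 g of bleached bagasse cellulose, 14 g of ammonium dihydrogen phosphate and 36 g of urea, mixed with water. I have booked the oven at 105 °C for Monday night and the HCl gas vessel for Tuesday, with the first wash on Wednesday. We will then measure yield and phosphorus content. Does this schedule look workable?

Move the gas booking to Friday and keep the oven for three days. By Tuesday the trays may be dry, but much of the urea will remain. Cellulose gassed unwashed at that stage can blacken at once at room temperature, beyond recovery. This behavior is known for a sodium phosphate recipe. Your ammonium salt probably shares the risk, though that is unconfirmed.

Tare the trays, ventilate the oven and take weights a few times daily. Each tray starts with 70 g of solids, so losing the urea would leave about 34 g. Treat that as a rough guide, because ammonia can be retained or lost. The deciding sign is a curve that has become almost flat after both the steady urea loss and the slower loss of its unstable products. Take the trays out then, even if they are faintly tan, as further baking only promotes browning.

Blend the solid and let it pick up around 6% moisture from the air. Before committing a whole tray, put a few crumbs under HCl. Proceed if they darken only slightly, and resume curing if they turn black.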